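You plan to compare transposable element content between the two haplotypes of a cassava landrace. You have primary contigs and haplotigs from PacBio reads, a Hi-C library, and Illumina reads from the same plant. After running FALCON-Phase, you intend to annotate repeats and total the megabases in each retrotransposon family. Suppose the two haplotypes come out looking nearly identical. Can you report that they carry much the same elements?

A quick tally could understate the differences, because elements in discarded sequence are never counted. The default placement script, coords2hp.py, cuts primary contigs and haplotigs where their alignments end. This can remove tens of megabases, including heterozygous sequence, although experience of the loss is limited to one cassava assembly.

First, switch to unzip-style output. Pseudohaplotypes fill gaps in the alternate haplotype with primary sequence, which can itself make the two look alike.

Next, total the primary contigs plus haplotigs before and after phasing, and account for unplaced haplotigs separately. Run Merqury on both versions with your Illumina reads. Look for falling completeness and a growing heterozygous peak among the k-mers absent from the assembly.

If unique k-mers went with the trimmed ends, change coords2hp.py to place each haplotig at full length, rerun, and confirm their recovery. Rescued ends have uncertain position and phase, so check spanning reads before assigning their elements to a haplotype.

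If little or only redundant sequence went, keep the default. Annotate the version that passes, and restrict your comparison to regions covered by haplotigs.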